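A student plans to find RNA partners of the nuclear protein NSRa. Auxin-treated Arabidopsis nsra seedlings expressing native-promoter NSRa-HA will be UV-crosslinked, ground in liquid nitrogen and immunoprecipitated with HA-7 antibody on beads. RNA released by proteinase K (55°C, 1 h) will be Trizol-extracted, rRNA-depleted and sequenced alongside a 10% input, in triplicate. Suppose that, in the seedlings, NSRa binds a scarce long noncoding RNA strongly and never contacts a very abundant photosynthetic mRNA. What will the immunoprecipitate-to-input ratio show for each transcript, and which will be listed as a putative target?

Both transcripts enter the extract, but only the long noncoding RNA can be crosslinked to NSRa. UV crosslinking in seedlings is inefficient, and some nuclear complexes will be lost with the debris. These losses reduce yield, but the surviving complexes still have a specific route onto the beads.

The photosynthetic mRNA can arrive only by sticking to beads, antibody or other captured material. Some will, and it may even contribute more reads than the true partner. However, that carryover scales roughly with abundance, which the input divides out. A false call would require it to be retained more efficiently per molecule than the typical transcript, and abundance alone does not cause that. As a rough illustration, 0.05% background recovery against 2% specific recovery gives a fortyfold difference in ratios, whatever the starting amounts.

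At extraction, RNA still attached to protein could be lost to the Trizol interphase. The hour of proteinase K leaves only small peptide remnants, so the partner should enter the aqueous phase. Ribosomal RNA depletion then retains both transcripts, whether or not they are polyadenylated.

After library-size normalisation, the long noncoding RNA should therefore show an immunoprecipitate-to-input ratio well above 1 and be listed as a putative target, provided sequencing is deep enough to count it. The photosynthetic mRNA should be readily detected, but with a ratio near or below 1, and should not be listed.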